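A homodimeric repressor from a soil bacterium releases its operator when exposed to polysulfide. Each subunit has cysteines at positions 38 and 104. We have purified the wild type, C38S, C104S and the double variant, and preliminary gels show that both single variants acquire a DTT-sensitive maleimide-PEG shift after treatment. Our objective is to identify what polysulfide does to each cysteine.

Assignments will rest first on unlabeled protein. A variant that is completely crosslinked can appear as reversibly PEGylated monomer because labeling can sever sulfur bridges. Disulfides stay intact, so oxidized controls give no warning.

Each protein (20 µM, pH 8) will receive 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C. Unlabeled, labeled (3 mM maleimide-PEG) and labeled-then-reduced portions will run unboiled on non-reducing SDS-PAGE. We will calculate dimer/(dimer + monomer) from each unlabeled lane, never extrapolating between variants, since a cysteine deprived of its partner may join another subunit.

For single variants, preexisting monomer that shifts reversibly will support a persulfide or longer chain. Dimer that becomes shifted monomer will suggest a cleaved sulfur bridge. Wild-type monomer that resists labeling will suggest an internal bridge.

Intact masses with and without iodoacetamide, covering monomer and dimer ranges, will test for added sulfur (32 Da each) and trapped persulfide (89 Da). Bridge assignments will remain provisional because the cleavage chemistry has little direct evidence behind it.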